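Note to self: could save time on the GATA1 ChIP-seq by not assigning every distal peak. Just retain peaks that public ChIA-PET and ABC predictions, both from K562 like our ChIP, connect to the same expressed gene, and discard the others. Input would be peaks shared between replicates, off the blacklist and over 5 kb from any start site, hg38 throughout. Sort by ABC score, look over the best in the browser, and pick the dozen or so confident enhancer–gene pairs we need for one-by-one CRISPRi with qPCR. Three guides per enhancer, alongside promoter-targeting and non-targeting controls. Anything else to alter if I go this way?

The ChIP, the ChIA-PET and the ABC predictions all carry the K562 label, though K562 stocks drift in karyotype and expression between laboratories. A contact in the public cells could therefore be weaker in ours. Still, the peaks come from our own replicates, and CRISPRi will test each link in our own cells. A stock difference would cost a candidate, with little chance of producing a false conclusion. Coordinates are hg38 throughout, so the overlaps at least refer to the same sequence.

The retained peaks also won't be interchangeable with the discarded ones. ChIA-PET favors contacts involving whichever protein was pulled down, and ABC favors active elements in frequent contact with a promoter. Their intersection will lean toward strong, fairly close enhancers and lose many real ones. That would matter if I wanted to describe GATA1 regulation across the genome or estimate what fraction of its sites are functional. For a dozen pairs with effects large enough to see by qPCR, the bias helps. The two sources both draw on contact, so their agreement isn't fully independent evidence, but it only has to nominate candidates.

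Nor is every distal peak the same kind of element. Some could be alternative promoters, or lie close enough to one for repression to spread and mimic an enhancer effect. Requiring more than 5 kb from any start site removes the annotated cases and reduces the spreading risk, while the browser review gives me a look at awkward gene structures and broad anchors covering several peaks. Replicate agreement and the blacklist already deal with the most obvious artifacts.

Guides vary in potency, and genes vary in how readily knockdown can be measured. Three guides per enhancer keep a result from resting on one sequence, promoter targeting shows whether repression is detectable, and non-targeting guides set the baseline. Some pairs may fail anyway, but assigning all the remaining peaks would mostly add candidates with weaker support.

I'll take the shortcut as described, rank the intersection and pick the dozen, with nothing else altered.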